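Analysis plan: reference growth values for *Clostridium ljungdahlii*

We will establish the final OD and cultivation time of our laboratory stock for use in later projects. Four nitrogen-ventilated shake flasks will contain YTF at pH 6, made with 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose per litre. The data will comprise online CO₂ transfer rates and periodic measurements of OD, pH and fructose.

Reference values will come from additional flasks containing 20 µM iron(II), supplied as 8 mg/L ammonium iron(II) sulfate hexahydrate. Plain YTF is iron-limited for this organism, so expect it to take about twice as long and give up over a third of the biomass. Agreement between replicates and complete fructose consumption would conceal that loss.

All flasks will share one preculture. A fructose-free control, inoculated without sugar carryover, will identify any early peak due to complex ingredients. A prolonged flat rate with fructose remaining will prompt a nutrient test, even if pH is falling.

Because the recommended dose rests on few ingredient lots, we will check it with 0, 5, 10 and 20 µM iron. Cumulative CO₂ at plateau onset will be fitted as a + b × added iron, excluding cultures without a plateau, which give only lower bounds. The required supplement is (expected total CO₂ − a)/b, assuming two CO₂ per fructose.

We will report OD and time once the rate rises until fructose is exhausted. If supplements fail, we will test pH and product inhibition.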